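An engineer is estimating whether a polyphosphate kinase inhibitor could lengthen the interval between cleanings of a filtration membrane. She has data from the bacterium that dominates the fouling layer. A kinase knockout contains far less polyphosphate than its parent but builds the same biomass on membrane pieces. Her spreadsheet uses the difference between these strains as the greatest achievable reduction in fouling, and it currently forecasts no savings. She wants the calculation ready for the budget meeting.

The forecast needs the effect of inhibiting every susceptible enzyme, so begin with what the knockout actually measures.

Let parental biomass be B. Suppose that losing the tested kinase removes a fraction x of it, and losing a second copy removes a fraction y. If they act independently, the knockout leaves B(1 − x), while complete inhibition of both leaves B(1 − x)(1 − y). With x near zero, the inhibitor's benefit is about y, which the spreadsheet has silently set to zero.

Polyphosphate depletion cannot justify that choice. It identifies a major supplier of the pool, and a minor supplier may still govern biomass. In Acinetobacter baumannii, PPK1B loss drains the pool without reducing biofilm, whereas PPK1A loss reduces biofilm with little change in the pool.

Obtain the missing input as follows.

1. Search the genome by protein similarity for all PPK1 and PPK2 enzymes, and identify the one already disrupted.
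2. Measure biomass and polyphosphate in a mutant of each, retaining those with normal polyphosphate. Combine mutations if no single loss reduces biomass.
3. Use cultures matched for phase variant and passage.
4. Give every strain vehicle or an inhibitor verified on each purified isoform, at a dose that preserves growth.
5. Apply a two-way ANOVA for genotype, treatment and their interaction, then Tukey comparisons. Seek a mutant that matches the treated parent and has no further response, while remaining above the detection floor.
6. Confirm it with an independent allele.

Then enter r = 1 − (treated parent biomass / vehicle parent biomass) as the laboratory reduction. Converting r into a cleaning interval requires separate tests on operating membranes.

Duplicate PPK1s seem rare, phenotypes in other species usually follow polyphosphate, and labs report mixed results. Check the genome first, because finding only one enzyme for this reaction would strengthen the original forecast.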